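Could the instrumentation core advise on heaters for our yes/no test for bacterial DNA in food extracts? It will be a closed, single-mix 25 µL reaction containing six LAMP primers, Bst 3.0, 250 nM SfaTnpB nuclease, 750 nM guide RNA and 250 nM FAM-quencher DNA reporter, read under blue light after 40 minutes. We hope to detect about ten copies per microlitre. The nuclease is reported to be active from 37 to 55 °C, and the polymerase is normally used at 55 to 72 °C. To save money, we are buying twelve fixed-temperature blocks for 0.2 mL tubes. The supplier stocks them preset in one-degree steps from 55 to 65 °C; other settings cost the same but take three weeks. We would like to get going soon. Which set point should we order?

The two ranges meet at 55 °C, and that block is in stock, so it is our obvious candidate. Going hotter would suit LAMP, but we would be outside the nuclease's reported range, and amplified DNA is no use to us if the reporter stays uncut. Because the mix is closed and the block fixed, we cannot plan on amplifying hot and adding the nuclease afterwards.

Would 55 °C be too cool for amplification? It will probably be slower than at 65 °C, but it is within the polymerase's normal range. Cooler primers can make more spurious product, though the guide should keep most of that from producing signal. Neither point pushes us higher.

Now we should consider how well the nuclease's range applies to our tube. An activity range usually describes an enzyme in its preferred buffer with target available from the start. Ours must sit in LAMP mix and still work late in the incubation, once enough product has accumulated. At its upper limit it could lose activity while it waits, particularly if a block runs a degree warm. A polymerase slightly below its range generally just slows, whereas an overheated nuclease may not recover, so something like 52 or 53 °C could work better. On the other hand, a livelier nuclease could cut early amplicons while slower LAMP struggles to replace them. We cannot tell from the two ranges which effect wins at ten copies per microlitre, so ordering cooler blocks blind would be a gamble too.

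An afternoon on a borrowed gradient cycler can settle it, provided our gradient contains the best temperature. How low must it start? We have a ceiling from the nuclease, but no real floor. The polymerase's normal range describes where people run it for good yield, whereas we need only enough product to switch on an enzyme that cuts many reporters. If we stopped at 50 °C and the coolest tube won, we still would not know what to buy.

That justifies looking lower, without telling us that LAMP will be useful there. It took experiments to show that it can be, and the evidence so far is limited. SfaTnpB with Bst 3.0 does best around 46 to 48 °C, with primers and polymerase kept modest because they inhibit cleavage, and it can give no signal at all at 55 °C.

We should hold the order and run the complete mix from 42 to 54 °C in two-degree steps for 40 minutes, using replicate food extracts spiked at ten copies per microlitre and unspiked. We judge by fluorescence under our blue light, since a gel would reward the hotter tubes. Then we order the setting that most reliably separates positives from blanks. We should expect about 48 °C, and plan for the three-week wait.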